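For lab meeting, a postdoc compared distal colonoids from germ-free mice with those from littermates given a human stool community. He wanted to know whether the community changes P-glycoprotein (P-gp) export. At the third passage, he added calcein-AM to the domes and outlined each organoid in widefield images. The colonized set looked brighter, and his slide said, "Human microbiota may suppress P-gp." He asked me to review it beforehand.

Calcein brightness depends on how quickly esterases release the dye as well as how quickly P-gp removes its precursor. Colonization can induce both, with carboxylesterases potentially rising severalfold against a modest gain in pump. His brighter colonoids might therefore have more P-gp. In addition, with the apical surface inward, whatever they expel lands inside his outlines. Even "may suppress" goes too far. The slide should state the brightness difference and say that its cause could lie in activation or export.

I recommended first measuring esterase and P-gp expression and lysate hydrolysis at passage three, because the enzyme explanation is plausible but has not been demonstrated.

The decisive experiment uses filter-grown monolayers, kept separate by mouse and checked for leaks and apical P-gp. He should dose digoxin from either side, with vehicle or tariquidar, and divide each linear transport rate by filter area and initial donor concentration. Basolateral-to-apical permeability over apical-to-basolateral permeability gives the efflux ratio. He can then compare its inhibitor-sensitive portion across groups, following up any conflict with the staining.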